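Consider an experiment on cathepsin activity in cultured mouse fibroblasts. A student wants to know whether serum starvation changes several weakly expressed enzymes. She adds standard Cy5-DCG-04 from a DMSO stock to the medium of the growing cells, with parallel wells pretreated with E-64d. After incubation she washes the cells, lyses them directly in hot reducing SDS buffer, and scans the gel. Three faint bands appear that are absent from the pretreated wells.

A hasty decision to repeat this with base-hydrolysed probe would sacrifice cell entry for no clear gain. Hydrolysis is useful when scarce proteases are labelled in detergent extracts, where the ethyl ester may persist and tag unrelated proteins. Here, labelling happened in living cells, and detergent arrived only when the reaction was stopped. The ester helps the probe get inside, where esterases release the acid. The student should keep using her stock as supplied, load equal protein, and compare the three inhibitor-sensitive bands between fed and starved cultures.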